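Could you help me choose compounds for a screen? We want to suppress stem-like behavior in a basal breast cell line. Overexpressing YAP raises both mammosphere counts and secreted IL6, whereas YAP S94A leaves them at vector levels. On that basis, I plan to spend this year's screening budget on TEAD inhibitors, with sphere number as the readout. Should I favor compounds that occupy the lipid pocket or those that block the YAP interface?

Hold the order, because TEAD may be the wrong target. S94A also weakens YAP's association with serum response factor (SRF), and it can eliminate IL6 and sphere responses that TEAD depletion increases.

First knock down all expressed TEAD paralogs together in vector and wild-type YAP cells, alongside control shRNA. Confirm that CYR61 and ANKRD1 fall. For each readout, divide the YAP-minus-vector difference under knockdown by that under control shRNA. A ratio near zero in healthy cells supports your screen. If it is near or above one, test SRF before buying anything.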